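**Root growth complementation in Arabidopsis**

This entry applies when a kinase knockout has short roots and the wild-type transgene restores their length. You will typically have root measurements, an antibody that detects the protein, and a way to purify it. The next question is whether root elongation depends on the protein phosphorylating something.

The customary test uses one inactive transgene and treats short roots as proof that catalysis matters. However, a folded mutant can lose non-catalytic functions as well. In mammalian PKCα, inactive D463N binds ATP very poorly and behaves abnormally, while inactive D463H stays closer to wild type.

1. Make at least two inactive substitutions. This matters most, because their side effects can differ.
2. Determine ATP and ADP affinities by titration, because a single thermal shift can conceal large differences.
3. Compute [ATP]/([ATP] + Kd), because millimolar ATP may fill one weakened site and leave another mostly empty.
4. Compare localization and turnover with wild type in seedlings. The precedent is not consistent across labs, so verify it in plants.
5. Measure roots in expression-matched lines beside wild-type and empty-vector controls, so that dosage cannot explain failure.
6. Read any rescue as growth without catalysis, but check for overshoot at native levels, which could signal a bypass.
7. If every allele fails, corroborate with acute inhibition, allowing that inhibitors can also shift conformation.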